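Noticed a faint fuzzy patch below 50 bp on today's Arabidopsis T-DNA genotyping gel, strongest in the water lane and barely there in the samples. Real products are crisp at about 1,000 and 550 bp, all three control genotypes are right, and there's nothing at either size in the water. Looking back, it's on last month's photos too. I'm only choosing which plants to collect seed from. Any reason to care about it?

No, that's almost certainly primer dimer or leftover primer, and you can go ahead and choose your plants.

Dimers are usually strongest in the water lane because there's no template competing for the primers. Contamination that could mislead you would give a band at about 1,000 or 550 bp, and your water has neither. With crisp products and all three controls correct, the calls are sound.

I wouldn't change the PCR. If you ever want a cleaner photo, set up on ice, use a hot-start Taq or halve the primer concentration.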